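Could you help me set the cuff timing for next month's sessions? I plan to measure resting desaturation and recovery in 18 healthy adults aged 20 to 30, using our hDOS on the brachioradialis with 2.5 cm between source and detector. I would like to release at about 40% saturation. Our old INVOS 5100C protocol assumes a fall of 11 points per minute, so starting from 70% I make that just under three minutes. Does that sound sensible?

Three minutes is workable, but expect to finish near 60%. Forearm saturation falls about half as fast on the time-domain hDOS as on the continuous-wave INVOS, or slower, even though their baselines are close. Recovery is slower too. Your 11 points per minute remains right for the old monitor. Here is how I would plan for the new one.

1. Adopt values that match your instrument, spacing and muscle. With about 4 mm of overlying fat, these are a baseline near 70%, an initial fall of about 4 points per minute and recovery at about 1 point per second.

2. Stay on the brachioradialis in everyone, since rates can vary by site, and note the fat thickness under the probe.

3. Record a steady baseline, inflate to 50 mmHg above systolic pressure and confirm that the finger pulse disappears. Release at 3 minutes and record through recovery. If the initial slope holds, the minimum will be 70 − (4 × 3) = 58%.

4. Before carrying over any number from the old protocol, run this test in a few volunteers. Extract the first-minute slope, minimum and recovery rate. If you still have the INVOS, repeat with it on the same muscle 30 minutes later. Otherwise, compare with your written reference values.

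5. Keep only the old values that agree with yours within the scatter between volunteers, and replace the rest with your own. This will expose a large mismatch, though it cannot tell you the cause or which device is more accurate.

Fixed timing has not been shown to beat a saturation target, and it may make recovery rates more variable. A target would need its own hDOS pilot, however, and your question does not require reaching 40%. Drop that target and book the sessions with a fixed 3-minute occlusion.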